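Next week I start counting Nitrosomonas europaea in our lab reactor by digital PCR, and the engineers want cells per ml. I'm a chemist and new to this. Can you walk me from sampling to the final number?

You'll count a gene, then convert to cells.

1. Take three well-mixed 1 ml samples, spin at 13,000 g for 10 minutes and freeze the pellets. Sample any biofilm separately.
2. Extract with a bead-beating soil kit, eluting in 100 µl. Include a blank, plus a known cell spike to estimate recovery.
3. Run a published N. europaea amoA assay on tenfold dilutions, with positive and water controls. Corrected results should agree, or suspect inhibition.
4. Multiply copies per µl of reaction by reaction volume over template volume, dilution factor and elution volume. Divide by ml sampled, then by two, since each genome carries two amoA copies.

Report the mean and standard deviation as cell equivalents per ml, because dead cells count too and cells can hold multiple genomes.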